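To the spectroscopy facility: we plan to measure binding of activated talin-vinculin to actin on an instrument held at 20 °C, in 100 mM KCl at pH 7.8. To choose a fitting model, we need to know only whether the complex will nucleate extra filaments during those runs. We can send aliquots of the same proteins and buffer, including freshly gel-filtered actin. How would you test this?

Stray actin oligomers that act as seeds would be the usual worry, but gel filtration takes care of those. Your buffer does combine near-cellular salt with noncellular temperature and pH, and such mixtures can conceal what a protein does when everything is matched. Indeed, this complex nucleates at that salt concentration at 37 °C and pH 7.0, probably because actin supplies more nuclei, while your conditions should suppress it.

That becomes a false negative only if someone applies it to cells. You are asking about this very buffer, so any suppression in our cuvette will also occur in your binding runs.

We'll do an ordinary pyrene assay at 20 °C in your buffer, using your concentrations and run length. We'll compare actin alone, each protein and the complex, and report the lags and the maximum slopes relative to actin alone.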